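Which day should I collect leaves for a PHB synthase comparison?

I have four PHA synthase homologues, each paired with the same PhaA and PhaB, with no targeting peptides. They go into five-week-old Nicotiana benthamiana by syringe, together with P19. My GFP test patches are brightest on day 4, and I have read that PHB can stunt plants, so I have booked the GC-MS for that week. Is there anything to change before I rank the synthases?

Best answer: Move the booking, because you should infiltrate again on day 5 and collect on day 13. Cytosolic PHB builds up slowly and can be undetectable while GFP is brightest. Cutting early to spare the plants could leave you with four apparently dead synthases.

Mix pathway and P19 strains equally at the same OD600, either 0.5 or 1.0. Infiltrate about ten biological replicates per synthase, plus pathway-free controls, and outline the patches. On day 5, give every patch, controls included, the same mixture from fresh cultures. On day 13, note any damage, then weigh and freeze about 100 mg per sample. Run the GC-MS with an internal standard and a pure PHB calibration, and rank only if your reference construct exceeds both the controls and the quantification limit.

Day 13 is a workable date rather than a proven best one, and it is unclear how much the second dose adds to the extra time. Keep both unless your own pilot shows that you can drop one.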